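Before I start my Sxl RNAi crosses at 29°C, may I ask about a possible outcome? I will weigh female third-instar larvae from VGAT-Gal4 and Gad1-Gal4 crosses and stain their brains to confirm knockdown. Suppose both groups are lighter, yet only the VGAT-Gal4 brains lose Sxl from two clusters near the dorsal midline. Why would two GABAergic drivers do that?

Their patterns differ. VGAT-Gal4 includes the insulin-producing cells, where Sxl promotes female growth, while Gad1-Gal4 omits them. Neither is wholly GABA-positive. Those cells probably explain some of the VGAT-Gal4 mass deficit, although shared brain neurons could instead.

Identify your clusters by Ilp2 staining. Then knock down with Ilp2-Gal4 regardless of insulin readouts, with and without protection by Ilp2-lexA::VP16 and lexAOP-Gal80. Try extending that protection to VGAT-Gal4, verifying it by Sxl staining, since rescue would implicate them there too. Leave "GABAergic" out of your conclusion until you show that the GABA-positive cells are responsible.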